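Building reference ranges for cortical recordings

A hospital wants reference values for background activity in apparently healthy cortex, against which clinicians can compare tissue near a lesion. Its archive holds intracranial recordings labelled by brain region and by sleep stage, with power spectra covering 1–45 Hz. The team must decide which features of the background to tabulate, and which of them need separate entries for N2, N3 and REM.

An intracranial contact sums nearby currents, typically producing a spectrum that is fairly flat at low frequencies and falls beyond a knee. Beneath the oscillatory peaks, it follows log10 P = b − log10(k + f^χ), with the knee at k^(1/χ).

Sleep stage chiefly moves this knee, which lies much lower in N3 than in N2 or REM. The exponent χ hardly changes among the three. Straight lines suggest otherwise, being steepest in N3 over the whole band and often in REM over 30–45 Hz, but neither ranking predicts χ. A table of slopes would confuse an early bend with a steep decline.

Make knee frequency the main entry, tabulated by region and stage. Fit each spectrum with k free and with k = 0, compare BIC, and flag knees outside the fitted band. List both exponents alongside the knee.

Because support for a constant χ is still thin, pool it across sleep stages only if local data meet a preset equivalence margin. Keep wakefulness separate, since both parameters are higher then, and do not apply the table to scalp recordings.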